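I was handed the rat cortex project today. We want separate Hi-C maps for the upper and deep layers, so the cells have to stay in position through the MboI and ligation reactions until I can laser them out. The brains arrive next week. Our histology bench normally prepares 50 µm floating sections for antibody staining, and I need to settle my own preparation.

Borrowing the histology setting would make handling easy, but can my enzyme work in that much crosslinked tissue? MboI digestion becomes poor beyond roughly one nuclear diameter, so I should aim for 10 µm. Slow diffusion might be why, though that is untested.

My worry then is tearing, and the answer is fixation. I'll give small blocks 1% paraformaldehyde at 17°C for 4 h, followed by glycine. I mustn't leave them for days in 4%, which shuts out even micrococcal nuclease. Properly fixed thin sections should take 1.2% SDS at 65°C for an hour, so I'll keep that step between lysis and Triton.

The thickness limit comes from mouse liver, and I can't assume it is identical in rat brain. I'll try 10, 20 and 50 µm with overnight MboI and run the DNA on a gel. I want a downward smear that returns to a tight, large band on ligation. A micrococcal nuclease check could falsely reassure me, since it tolerates thicker tissue.

I'll be slicing through nuclei, so I'll collect two profiles per cell equivalent.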